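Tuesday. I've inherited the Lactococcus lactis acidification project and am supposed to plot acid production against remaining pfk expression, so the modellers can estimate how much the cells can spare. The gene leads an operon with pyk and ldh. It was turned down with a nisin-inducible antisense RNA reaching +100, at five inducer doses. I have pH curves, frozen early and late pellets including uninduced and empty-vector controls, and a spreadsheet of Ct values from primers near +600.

Everything depends on my x-axis, and I can't trust it yet. Those primers report silencing only if the whole message disappears. If it is cut where the antisense pairs and the rest lingers, I'll plot nearly normal expression for strongly silenced cultures, and the modellers will conclude that tiny losses cripple acid production.

Could I move both primers into the targeted stretch? No, because I'd count antisense and plasmid too. I need to straddle the boundary, with the forward primer near +20 and the reverse near +180. That demands RNA unbroken across most of the paired site, and the antisense can't amplify exponentially without the reverse site.

I'll also order pairs for +250 to +370, pyk and ldh to map the loss. For the antisense itself, I want one primer in transcribed vector sequence and one in the insert. A single random-primed cDNA from each DNase-treated sample will cover everything. Both harvests need running, since silencing may fade as antisense levels drop.

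What could fool me? I should confirm that chromosome-free plasmid gives essentially no straddling product and that nisin leaves that signal alone in the empty-vector strain. Abundant antisense might also hamper the reactions, so I'll pool induced and uninduced RNA equally before reverse transcription and look for their average on a linear scale.

For each dose, I'll subtract reference Ct from target Ct, subtract the uninduced equivalent, and take 2^(−ΔΔCt). The straddling value goes on the axis, and the others get their own columns.

If it alone drops, the RNA loss is local. If pyk or ldh drops too, I can't attribute the curve solely to pfk. If nothing drops despite antisense expression, I'll assay the enzyme, because translation could still be blocked.

Support for local loss is thin and reports conflict. Lactococcus may clear the entire message, and comparing positions will tell me.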